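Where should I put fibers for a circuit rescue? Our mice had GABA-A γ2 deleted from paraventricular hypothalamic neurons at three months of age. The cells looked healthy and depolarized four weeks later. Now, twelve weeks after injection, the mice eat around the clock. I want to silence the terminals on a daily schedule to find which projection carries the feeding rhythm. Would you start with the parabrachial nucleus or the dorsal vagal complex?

First check that those projections still exist. Adult γ2 deletion can leave healthy-looking cells at four weeks and kill them by eight to twelve, so a failed rescue might only reflect a lesion. The evidence is largely qualitative, so stain your own tissue for cleaved caspase-3 and count neurons without the reporter at four, eight and twelve weeks. To study the rhythm, replace γ2 in adults with a Cre-activated, constantly expressed copy. Verify steady, near-normal expression and survival through the endpoint, then map projections in those mice.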